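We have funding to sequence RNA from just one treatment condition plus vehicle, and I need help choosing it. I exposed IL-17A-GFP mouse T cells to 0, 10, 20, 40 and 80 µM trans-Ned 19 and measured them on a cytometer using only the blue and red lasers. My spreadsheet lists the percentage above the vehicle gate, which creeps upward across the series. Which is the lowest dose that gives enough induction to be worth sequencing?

Your spreadsheet cannot settle that yet. Trans-Ned 19 can register as GFP without UV light, so you could end up sequencing a condition that merely makes negative cells brighter.

Repeat the series with nonreporter T cells treated identically at all five concentrations. Use the 99.5th percentile of each nonreporter sample as the boundary for reporter cells at that concentration alone. Then choose the lowest dose whose recalculated frequency convincingly exceeds vehicle. If none does, hold off on the libraries, since the upward trend may have been compound fluorescence.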